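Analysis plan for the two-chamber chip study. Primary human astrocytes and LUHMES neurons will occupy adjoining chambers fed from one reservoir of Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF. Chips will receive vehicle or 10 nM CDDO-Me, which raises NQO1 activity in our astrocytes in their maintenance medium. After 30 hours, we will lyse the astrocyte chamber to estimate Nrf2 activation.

Before allocating chips, test astrocytes alone, with and without CDDO-Me, in maintenance medium, reservoir medium and Neurobasal/B-27. Advanced DMEM/F12 can elevate resting Nrf2 activity without neurons, cAMP or GDNF, so expect roughly no induction as designed, however many chips run.

Divide each medium's vehicle reading by the maintenance vehicle reading. A high ratio, with treated/vehicle near 1, will trigger a change of base ahead of any supplement removal. Because evidence for Neurobasal/B-27 is limited to astrocytes alone, we will confirm induction and neuronal differentiation on chips before fixing their number.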